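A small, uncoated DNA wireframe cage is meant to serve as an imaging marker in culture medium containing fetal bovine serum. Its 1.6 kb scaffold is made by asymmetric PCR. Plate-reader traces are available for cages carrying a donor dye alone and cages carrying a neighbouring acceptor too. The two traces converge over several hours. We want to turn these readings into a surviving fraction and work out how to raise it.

Begin with the signal. An acceptor quenches a nearby donor, so the transfer efficiency is E = 1 − I_DA/I_D, where I_DA and I_D are donor intensities with and without acceptor at matched concentrations. Suppose a fraction f of cages retains the starting efficiency and the rest behave as fully digested. Then E = f·E_initial + (1 − f)·E_digested, which rearranges to f = (E − E_digested)/(E_initial − E_digested). This describes integrity only near the dyes.

Now consider what controls f. A lasting cage must both fold correctly and resist cutting. Supplying α-thio-dNTPs during PCR puts nuclease-resistant phosphorothioate linkages into the scaffold, but heavy substitution also disturbs folding, possibly by weakening base pairing. Misfolded cages are readily digested. Survival must therefore rise and then fall as substitution increases.

The position of that peak is empirical. It lies near 15–20% of the nucleotide mixture, where ten-hour survival roughly doubles. A 10% share does little, 35% already impairs folding, and 50% folds poorly despite a usable PCR yield. Maximising what the polymerase accepts thus overshoots, and surplus staples offer no apparent remedy.

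The procedure follows from this.

1. Combine 160 µM normal and 40 µM α-thio nucleotide for each of the four bases.
2. Amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Pool reactions and gel-purify.
3. Fold 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂.
4. Compare with unmodified cages by gel and microscopy, lowering the share if unfolded scaffold increases.
5. Follow both labelled versions in medium, add DNase last to obtain E_digested, and calculate f.

The peak is approximate and comes from one shape in mouse serum. Locate yours by testing 0, 10, 15, 20 and 35% in one lot of bovine serum, selecting on folding and f.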